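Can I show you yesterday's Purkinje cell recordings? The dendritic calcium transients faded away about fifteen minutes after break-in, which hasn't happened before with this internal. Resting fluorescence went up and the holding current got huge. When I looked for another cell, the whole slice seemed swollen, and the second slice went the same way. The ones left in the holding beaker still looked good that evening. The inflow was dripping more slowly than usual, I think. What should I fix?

Fix the perfusion first. From your description, the slices were probably short of oxygen in the recording chamber. Rising resting fluorescence and a huge holding current indicate a dying, calcium-loaded cell, and your internal couldn't swell a whole slice. Two slices failing on the rig while the rest stayed healthy, together with that slow drip, points to the supply.

1. Measure the flow by collecting it for a minute. Aim for your usual rate, typically 2 to 3 mL/min or a little more when warm. If it's low, look for flattened pump tubing, a kink, an airlock, a clogged inlet or a lowered reservoir. Replace any tubing with growth in it.

2. Check the carbogen at the rig. Bubble the reservoir for at least 20 minutes beforehand and keep the line short, with little silicone, because slowly moving solution loses gas through the walls. Chamber pH should be about 7.3 to 7.4, and an alkaline reading suggests poor gassing.

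3. Measure the temperature where the slice sits. Slow or intermittent flow can make a feedback-controlled heater overshoot. Stay at or below about 34°C.

4. If the rig and beaker had different batches of ACSF, suspect a mixing error. Make it fresh and check that osmolarity matches your usual value, around 300 to 310 mOsm. Flush the lines thoroughly too, since leftover rinse water or cleaning solution can do similar damage.

Before patching, leave a slice in the chamber for 30 minutes. If it still looks good, record with the same internal and watch the holding current and resting fluorescence. If it swells despite normal flow and temperature, perfuse a new slice with the holding beaker's ACSF through fresh tubing, heater off, then restore one component at a time.

Leave yesterday's recordings out of the analysis, since even the early responses may have been affected. It's also worth counting drips per minute once the flow is right, so you can spot a slowdown before it costs a slice.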